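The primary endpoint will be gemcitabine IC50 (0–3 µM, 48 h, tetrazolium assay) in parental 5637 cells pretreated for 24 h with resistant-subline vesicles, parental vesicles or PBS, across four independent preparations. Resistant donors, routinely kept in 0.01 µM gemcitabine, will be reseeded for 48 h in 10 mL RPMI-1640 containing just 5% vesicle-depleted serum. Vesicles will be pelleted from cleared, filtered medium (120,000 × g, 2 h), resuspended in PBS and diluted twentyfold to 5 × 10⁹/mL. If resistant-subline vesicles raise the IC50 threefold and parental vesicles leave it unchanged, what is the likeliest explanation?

Consider first a gemcitabine molecule in the donors' maintenance medium, since carried-over drug might precondition the recipients. It starts at only 10 nM and is most likely discarded at reseeding. If already inside a cell, it spends 48 drug-free hours being incorporated into DNA, deaminated or released into 10 mL of medium. Free drug does not pellet, and the vesicles enclose a minute volume. Even undiminished maintenance medium would give just 0.5 nM after your twentyfold dilution, and with the medium change and spin, a rough estimate is picomolar or less. That is very unlikely to triple an IC50.

The donor cell, meanwhile, goes through perhaps one or two divisions without selection. Established resistance usually lasts much longer, so it should still be resistant while shedding vesicles. Those vesicles pass the filter and spend two hours pelleting, where some aggregate but most should keep their protein and RNA. Residual serum particles come down too, but similarly prepared parental vesicles carry that background and have no effect. Non-vesicular material specific to the resistant cells could also sediment, although most soluble protein is discarded, making it a less likely source of the activity.

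The recipient sits in medium containing only 5% added PBS, matched by your control, and has 24 hours to take up cargo and alter its expression. It then faces gemcitabine for 48 hours, enough for most cells to enter S phase. A vesicle-driven change in cell number or tetrazolium reduction would mainly rescale the signal, which cancels when each curve is normalised to its own drug-free wells. Growth arrest strong enough to give threefold protection should be evident in those wells.

The likeliest explanation is that resistant-subline vesicles transfer cargo that makes parental 5637 cells less sensitive to gemcitabine. The result would not identify that cargo or show that the protection is lasting or heritable.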